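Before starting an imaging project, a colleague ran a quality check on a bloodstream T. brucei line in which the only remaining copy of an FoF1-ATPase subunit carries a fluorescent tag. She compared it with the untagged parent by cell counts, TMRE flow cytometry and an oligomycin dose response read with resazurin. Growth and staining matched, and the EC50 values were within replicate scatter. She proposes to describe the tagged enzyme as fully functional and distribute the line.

These checks show that enough enzyme remains to sustain the cells. A tag could destabilize much of the complex and still pass, because bloodstream forms have a large ATPase reserve. Even severe subunit depletion may move the oligomycin EC50 only about twofold, so a moderate defect could easily go unseen.

She should repeat the dose response with carboxyatractyloside. It restricts ATP entry through the ADP/ATP carrier, and cells short of ATPase can become ten or more times as sensitive. After checking solubility into the millimolar range, she should put both lines on one plate with nine or ten threefold-spaced doses and separate drug-free controls. She can then compare EC50(parent)/EC50(tagged) with the scatter between independent parental cultures.

Support for this approach is slim and comes from knockdowns, so its sensitivity to tagging defects is unknown. Running a viable OSCP knockdown against both drugs would show whether it works in her hands. Before calling the enzyme fully functional, she should also examine monomers and dimers on blue native immunoblots, check carrier levels, and measure ATP-driven polarization with safranin O after permeabilization.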